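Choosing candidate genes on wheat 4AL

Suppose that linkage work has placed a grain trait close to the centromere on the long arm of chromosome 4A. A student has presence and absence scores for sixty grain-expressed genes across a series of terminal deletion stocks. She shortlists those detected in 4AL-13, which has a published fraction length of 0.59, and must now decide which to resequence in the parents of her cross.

The shortlist needs checking first. Although nominally a terminal deletion, 4AL-13 retains a distal fragment that banding missed, so some of its genes belong near the tip. Resequencing those would waste her effort. She should tabulate all the scores, order the stocks so that their gene contents nest as well as possible, and treat published fraction lengths as provisional. A gene stays on the list only if 4AL-13 and every less deleted stock carry it. Exceptions should be retested and placed using the other stocks, and the remaining candidates checked against the genome assembly.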